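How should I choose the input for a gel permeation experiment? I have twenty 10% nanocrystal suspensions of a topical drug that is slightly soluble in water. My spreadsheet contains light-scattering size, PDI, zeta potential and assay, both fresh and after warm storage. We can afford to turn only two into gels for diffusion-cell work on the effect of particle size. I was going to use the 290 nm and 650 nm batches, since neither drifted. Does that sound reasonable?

Your comparison depends on the drug still being the size on the label, and the spreadsheet cannot establish that. Micron-sized needles can grow while light scattering continues to report the surviving nanoparticles, because sparse crystals settle or escape the diluted sample. Zeta potential concerns aggregation, and assay includes needles along with everything else. The 290 nm batch deserves particular suspicion, since finer particles dissolve more readily and feed larger crystals, especially in warmth. You could end up attributing the behaviour of a recrystallised gel to small particles.

For now, you can say only that mean size changed little and crystal growth was not assessed. Qualify the candidates before making gels.

1. Look at fresh, redispersed, undiluted material at 200× and 500×. Remake batches if necessary, because old samples cannot show the starting state. Photograph the same number of fields each time and prevent drying.
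2. Mark any batch containing needles longer than 2 µm as an initial failure, and omit it from the storage analysis.
3. Keep sealed portions of the others at room temperature and 40 °C for ten days. Repeat the microscopy, and measure size after dilution in drug-saturated solution passed through a 0.1 µm filter.
4. Discard all candidates with needles, even those with perfectly steady sizes. If that removes everything, mill more gently and try more steric polymer.
5. Pick your two sizes from the clear batches, verify them on independent preparations, and repeat the microscopy in the gel itself, including just before dosing the cells. Passing as a suspension establishes neither gel stability nor shelf life.

Given enough passes and failures, you can estimate where risk rises by fitting ln[p/(1−p)] = a + bd for each condition, with needle probability p and initial diameter d. Report the midpoint, −a/b, with its uncertainty. A negative b indicates greater risk for finer batches, although size may be confounded with milling regime. The fit guides future milling, but each batch still needs inspection.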